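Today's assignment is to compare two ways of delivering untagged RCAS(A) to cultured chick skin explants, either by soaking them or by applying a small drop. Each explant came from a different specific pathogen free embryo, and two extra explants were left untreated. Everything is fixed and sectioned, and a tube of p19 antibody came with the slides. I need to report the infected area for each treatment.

Chick tissue often makes p19 from endogenous proviruses, in patches that differ between embryos of one certified flock. My untreated explants therefore cannot vouch for the other donors. The frequency in skin is unknown, so I cannot assume it is negligible. Those proviruses are subgroup E, so I will measure the area positive for subgroup A envelope, using a specific antiserum or an in situ probe against the subgroup-specific regions of gp85. I will first check that it labels known infected skin and leaves untreated skin blank, ideally skin containing p19.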